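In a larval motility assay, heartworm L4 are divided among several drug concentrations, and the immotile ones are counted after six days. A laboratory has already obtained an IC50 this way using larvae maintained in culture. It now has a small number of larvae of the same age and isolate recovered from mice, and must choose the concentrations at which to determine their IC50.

A series centred on the cultured IC50 could make an active drug look inert. To see why, write the percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C).

The IC50 depends on the larvae as well as the drug. Culture yields motile but underdeveloped larvae, whose frailty probably lowers it. Suppose host rearing multiplies it by k. A dose of m times the cultured IC50 then produces a fraction m/(k + m) of the full response.

For moxidectin, k may be around 200. A tenfold dose therefore gives only 5%, whereas 300-fold gives 60% and 1,000-fold about 83%.

Hence the series should extend to 300–1,000 times the cultured IC50, as far as the drug dissolves in complete medium. Keep one dose near the old value and a solvent-matched control, and place most larvae high. Because k is poorly established and may vary by drug, measure it with cultured larvae alongside. If immotility never reaches 50%, report only that the IC50 exceeds the highest usable dose.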